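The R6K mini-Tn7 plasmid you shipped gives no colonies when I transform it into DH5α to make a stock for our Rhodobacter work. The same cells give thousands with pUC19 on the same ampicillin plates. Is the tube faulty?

The tube is probably fine. The R6K origin needs the Pi protein, encoded by pir, and ordinary DH5α lacks it. That same dependence makes the plasmid a suicide vector in Rhodobacter.

Transform 1 to 10 ng into a pir strain such as DH5α λpir, PIR1 or EC100D pir+, recover for an hour in SOC, and plate on 100 µg/ml ampicillin. Check a miniprep by digestion and freeze a glycerol stock. If that strain takes up pUC19 but not this plasmid, ask us for a replacement.

For the Rhodobacter mating, move it into a pir donor such as S17-1 λpir or WM3064, the latter grown with 0.3 mM DAP. The transposase helpers pTNS2 and pTNS3 also need a pir host. For R. sphaeroides, add a DAP-dependent pir strain carrying the conjugal helper pEVS104, since the two donors alone may give no integrants.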